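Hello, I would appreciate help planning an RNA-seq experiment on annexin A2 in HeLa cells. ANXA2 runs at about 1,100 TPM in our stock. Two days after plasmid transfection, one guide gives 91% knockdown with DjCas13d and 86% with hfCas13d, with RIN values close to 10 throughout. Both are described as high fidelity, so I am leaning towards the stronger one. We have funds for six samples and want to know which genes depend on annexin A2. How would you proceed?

I would use hfCas13d, and the deciding number is your 1,100 TPM. The shared label does not make these enzymes equivalent. Engaging a target licenses Cas13d to degrade other RNAs, and a transcript this common engages a great deal of it. Under those conditions DjCas13d can send hundreds of genes up or down with no visible ribosomal damage, so your RIN offers little reassurance. You should get broadly the same depletion from hfCas13d with far less of this background.

Here is my plan.

1. **Place the target.** Verify that ANXA2 is in the highest 5% of your expression table. That is a working danger zone, and trouble is possible even at one or two hundred TPM.
2. **Keep the 86%.** Should you need more, test additional guides with hfCas13d. Cutting the DjCas13d dose will not dependably remove the problem.
3. **Run a cheap pilot.** Include GFP, which your guide should not match. Between 24 and 48 hours, calculate GFP with the ANXA2 guide divided by GFP with a non-targeting guide, once per enzyme. A reproducible result under one suggests off-target degradation, while a result near one cannot certify specificity. Inspect the traces for additional bands below 28S as well.
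4. **Allocate the samples.** Use hfCas13d in all six, with three per guide. A non-targeting control would not rescue a DjCas13d design, since the unwanted cutting occurs only when a target is bound.
5. **Audit the counts.** Lower GFP or Cas13d mRNA in the ANXA2 samples is a red flag. If DjCas13d data at similar knockdown become available, be sceptical of hits exclusive to them.
6. **Validate independently.** Reproduce your main findings with siRNA, as hfCas13d reduces the risk without abolishing it.

Please do run the pilot. This recommendation rests on limited transfection work, results elsewhere are mixed, and it would need retesting for viral delivery or tissue.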